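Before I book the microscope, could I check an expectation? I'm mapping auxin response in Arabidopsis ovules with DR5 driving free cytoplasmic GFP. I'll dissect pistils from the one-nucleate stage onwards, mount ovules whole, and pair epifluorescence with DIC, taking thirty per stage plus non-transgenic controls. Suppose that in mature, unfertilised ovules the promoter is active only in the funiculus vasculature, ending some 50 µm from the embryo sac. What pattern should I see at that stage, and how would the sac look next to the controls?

Reading GFP as a map of promoter activity assumes that the protein stays near the cells that make it. Free GFP, at about 27 kDa, can pass through some plasmodesmata and can be unloaded from phloem into sink tissues, so a vascular source deserves a moment's thought. To light up the sac, however, it would have to leave the strand, cross several chalazal cell layers and enter the gametophyte in detectable amounts. Movement is freer in young primordia and after fertilisation. In mature, unfertilised ovules it is restricted, and the sac is effectively isolated from maternal cytoplasm for a protein this size. A slight spread around the vascular ending is possible, but filling of the sac is unlikely.

Whole-mount epifluorescence also relies on the specimen being thin and clear enough to localise signal. Arabidopsis ovules suit this well. A 50 µm gap spans several cells, so haze from the strand should be weak at the sac, unless a funiculus lies across it, which DIC will reveal. Any tissue autofluorescence will also appear in the non-transgenic ovules.

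The expected pattern is a narrow green strand along the funiculus, ending towards the chalazal base of the ovule, perhaps with a soft edge. The embryo sac, including the egg, synergids and central cell, should show no GFP above background and should look like the controls at matched exposure.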